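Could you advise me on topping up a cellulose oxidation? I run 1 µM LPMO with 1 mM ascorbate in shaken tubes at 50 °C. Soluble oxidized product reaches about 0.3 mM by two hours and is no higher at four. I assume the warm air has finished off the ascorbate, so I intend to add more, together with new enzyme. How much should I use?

Try enzyme alone first. Your product accounts for only about a third of the ascorbate, and LPMOs can die while usable reductant remains, even after four warm, aerated hours. More ascorbate can reduce your yield, probably by generating peroxide that damages the replacement enzyme.

Split the suspension four ways, adding 1 µM copper-loaded enzyme, 1 mM ascorbate, both or nothing. After about 20 hours, compare dilution-corrected gains over the untreated portion. The penalty varies between enzymes, so let this decide: include ascorbate only if the combination beats enzyme alone.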